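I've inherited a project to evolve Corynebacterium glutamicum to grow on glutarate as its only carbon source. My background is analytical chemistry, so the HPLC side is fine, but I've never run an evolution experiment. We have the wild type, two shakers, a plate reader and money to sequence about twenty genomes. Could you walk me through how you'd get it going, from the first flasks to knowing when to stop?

First check that evolution has something to work with. As far as I know, wild-type C. glutamicum has no established glutarate degradation pathway, so you may need to supply one.

Inoculate washed cells at OD600 0.1 into CGXII, pH 7, with 30 mM neutralised glutarate, glucose, both or neither. Use 10 mL in 100 mL baffled flasks at 30°C and 200 rpm, following OD and glutarate for a week. The mixture reveals toxicity, while the blank reveals background growth on the medium's protocatechuate.

Then start six lines from separate colonies with 30 mM glutarate and 3 mM glucose, plus two glucose-only controls. Glucose sustains the population, and any mutant using glutarate gains extra growth. Transfer 1:100 every two or three days, about 6.6 generations each time. Weekly, freeze samples in 20% glycerol, streak for contamination and run HPLC, with an uninoculated flask to correct for evaporation.

When yield rises and glutarate falls, confirm the species and withdraw glucose. If nothing moves in three months, express E. coli csiD and lhgO, which convert glutarate to central metabolites, and evolve that strain. Start there if engineering is allowed and time is short.

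Stop when growth rate on glutarate alone has been flat for about 100 generations. Sequence the ancestor, two clones per line and both controls, keeping five genomes spare. Genes hit in independent lines are the ones to confirm by reconstruction.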